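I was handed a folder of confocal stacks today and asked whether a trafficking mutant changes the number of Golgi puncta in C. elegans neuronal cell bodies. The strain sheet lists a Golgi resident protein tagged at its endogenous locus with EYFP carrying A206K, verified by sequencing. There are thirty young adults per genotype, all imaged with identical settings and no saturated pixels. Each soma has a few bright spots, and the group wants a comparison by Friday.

Round spots in a worm neuron make me ask whether the fluorophore could have produced them. That is a real concern with mNeonGreen, which can form nearly immobile foci there by itself, even from one copy. Ordinary EYFP and mCherry can also form foci. With those tags I would want a matched tag-only strain and a different fluorophore, because reducing expression or switching ends might leave the artefact intact.

The sheet, though, specifies A206K, and the sequence has been checked. This is monomeric EYFP, which stays diffuse in these cells even when overexpressed, and it is the very tag I would have switched to. It is also at the native locus, on a Golgi resident that ought to look punctate. I have no reason to rebuild anything.

I will mask the genotypes, outline the cell bodies and apply the same spot detection settings throughout, checking a sample by eye. Then I will average counts within each worm and report the difference between genotypes with a confidence interval, treating the animal as the unit of replication.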